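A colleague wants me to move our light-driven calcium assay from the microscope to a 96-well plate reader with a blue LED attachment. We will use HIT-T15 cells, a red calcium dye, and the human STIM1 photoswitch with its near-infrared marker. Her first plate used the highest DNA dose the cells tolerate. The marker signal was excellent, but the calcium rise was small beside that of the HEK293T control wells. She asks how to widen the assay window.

Each well gives me only an average, and a single DNA dose tells me nothing about which direction to go. The switch relies on whatever Orai these cells make, and in HIT-T15 heavier expression can reduce the response. The HEK293T wells show that the plasmid works, but they cannot validate this dose for β-cells.

I will run twofold dilutions downward, holding total DNA constant with empty vector. Beside them goes the same series with the switch and human Orai1 on one transcript, so that the species match. For each well I will read F0 before the LED fires, calculate (F − F0)/F0 near 100 seconds, and plot both values against marker signal. The baseline plot will help me spot a swollen denominator.

Less DNA may also mean fewer transfected cells, which could conceal an improvement per cell, so I will image sister wells. The evidence is too slim to predict the steepness.

With Orai1 supplied, I expect expressing cells to respond similarly across expression levels. If that holds, we will use that construct at a moderate dose.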